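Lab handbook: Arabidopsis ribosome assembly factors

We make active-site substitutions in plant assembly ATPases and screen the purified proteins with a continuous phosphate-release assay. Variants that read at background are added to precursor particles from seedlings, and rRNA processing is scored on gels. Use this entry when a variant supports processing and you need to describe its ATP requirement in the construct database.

A phosphate-release assay sees only phosphate that leaves the enzyme. A variant can therefore read blank while splitting one ATP, retaining the products and completing its job on one particle.

1. Initially enter "supports processing; repeated turnover appears unnecessary". Rescue leaves both binding and one cleavage event open.
2. Prepare particles stalled before processing, because those pulled down through the variant may already be mature.
3. Give the particle-bound variant alpha-labelled ATP under single-turnover conditions, denature, and measure ADP/(ADP + ATP) by thin-layer chromatography. This is the crucial check, because denaturation frees trapped ADP. Include particles alone, since they may carry other ATPases.
4. Test wild type and variant for one hour with buffer, 1 mM ATP or 1 mM AMP-PNP, scoring mature/(mature + precursor). A rise over buffer with the non-hydrolysable analogue favours binding as the trigger. No rise is inconclusive, as the analogue may fit badly.
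5. Blot for the factor on finished particles, normalising to a core ribosomal protein. Accumulation points to a release defect that the RNA gel would miss.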